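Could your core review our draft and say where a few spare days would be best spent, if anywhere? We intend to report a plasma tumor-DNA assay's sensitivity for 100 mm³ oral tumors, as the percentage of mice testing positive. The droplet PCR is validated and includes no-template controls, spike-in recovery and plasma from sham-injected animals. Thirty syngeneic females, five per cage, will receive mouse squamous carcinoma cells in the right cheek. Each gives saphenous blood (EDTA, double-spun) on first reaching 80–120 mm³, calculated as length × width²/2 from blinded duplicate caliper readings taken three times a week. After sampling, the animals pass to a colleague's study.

The percentage you report will depend on two measurements, the plasma call and the tumor size attached to it. The plasma side looks well covered. No-template wells address contamination, spike-ins address recovery, and sham plasma shows whether normal mouse DNA or injection injury gives a positive. Double-spinning limits cellular carryover. Saphenous volumes are small, but that is part of the sensitivity of the assay as you perform it.

On the size side, measuring three times a week should catch most animals within the window, and blinded duplicates limit reader bias and scatter. Both readings, however, share any difference between what the calipers grip and the tumor itself. The formula is most at home with a mass that stands clear of the flank. In the cheek, the jaws also take in skin, possibly muscle and swelling, while part of the tumor may extend inward beyond their reach. The formula further assumes that depth equals width, which may not hold for a mass growing against the jaw.

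At this size those differences count. A round lump reading 5.8 mm across gives about 100 mm³. If one millimetre of that is overlying tissue, the tumor is about 55 mm³. Hidden inward growth would push the error the other way, so I cannot tell you its direction. Since shed DNA tends to rise with tumor burden, a nearly twofold error could appreciably change the fraction testing positive. Thirty mice would not average away a shared bias, and because they pass to a colleague, you will have no excised tumors from the sampling day to reveal it.

I would spend the spare days comparing calipers with three-dimensional ultrasound in the first six or so tumors as they approach the window, which leaves the animals available for the next study. If the volumes agree to within roughly your 20 percent allowance, keep the caliper trigger. If there is a consistent offset, correct the trigger before bleeding the cohort, and if the disagreement is erratic, time each bleed by imaging.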